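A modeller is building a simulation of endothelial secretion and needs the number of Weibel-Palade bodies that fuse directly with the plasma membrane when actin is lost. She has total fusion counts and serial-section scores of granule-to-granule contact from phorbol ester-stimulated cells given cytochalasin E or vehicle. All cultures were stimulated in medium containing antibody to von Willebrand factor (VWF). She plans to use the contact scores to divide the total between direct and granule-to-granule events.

If N granules fuse and a fraction f join already-fused granules, direct events number N(1 − f). Any error in f therefore passes into the simulation.

Consider how f arises. A fused granule releases cargo, and its membrane is retrieved. Removing actin can keep it open for minutes, yet this alone does not raise f, so f cannot be modelled from open time. When antibody also traps the cargo, retrieval probably stalls, leaving fusion machinery available to later granules.

Thus f = b + dD + aA + iDA, where b is baseline and D and A equal one when drug and antibody are present, and zero otherwise. Her samples give b + a and b + a + d + i. She needs b + d, which these cannot supply, even if a is tiny. Using about a half for f where about a tenth applies would nearly halve her direct events.

1. Cross cytochalasin and vehicle with antibody and no antibody during stimulation.
2. After fixation, label external VWF with antibody and 10 nm gold, without permeabilisation.
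3. Score the fraction of fused granules clearly touching another in serial sections. The antibody-free treatment difference is d, and the difference with antibody minus d is i. Take both N and f from antibody-free cells.
4. Count connected clathrin-coated buds, omitting uncoated tubules. Do not convert these into retrieval rates, since slow scission also increases them.
5. Before including retrieval in the model, test 25 µM Dynasore added 15 minutes beforehand and, separately, AP-2 depletion. Verify transferrin blockade and compare fractions, because depletion increases granule number.
6. Check fusion order with live fluorescent VWF and no antibody, which undercounts because emptied granules disappear.

She should vary f in the simulation, since contact is only a proxy. The mechanism remains unproven, the rough sizes rest on little data, and stimuli that recruit no actomyosin ring may differ.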